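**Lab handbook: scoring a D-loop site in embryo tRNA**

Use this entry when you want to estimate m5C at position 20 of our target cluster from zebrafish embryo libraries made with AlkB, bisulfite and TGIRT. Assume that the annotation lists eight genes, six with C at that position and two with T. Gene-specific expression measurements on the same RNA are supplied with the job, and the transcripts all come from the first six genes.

1. Match the gene list to the expression table. Misread uridine can imitate m5C when a cluster contains expressed C and U members, as is suspected for Met-CAT position 20. Here the two T-encoding genes supply no RNA, so that artefact cannot arise and there is no need to separate members.

2. Inspect conversion at neighbouring cytosines, particularly in the adjoining stem. Structured RNA can escape bisulfite and retain C without being methylated.

3. Confirm that AlkB treatment worked, so that leftover m3C does not confuse the reading. Also check read trimming, because removing leading Ts at 5′ ends can inflate retention near read starts.

4. Calculate C/(C+T) at position 20 from the pooled reads. Do not divide by six-eighths, since dilution depends on transcripts and the C-encoding share of these transcripts is one.

5. If a routine check fails, repeat the affected treatment or processing step. Otherwise, apply the usual calling threshold and report the ratio as the site's m5C estimate.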